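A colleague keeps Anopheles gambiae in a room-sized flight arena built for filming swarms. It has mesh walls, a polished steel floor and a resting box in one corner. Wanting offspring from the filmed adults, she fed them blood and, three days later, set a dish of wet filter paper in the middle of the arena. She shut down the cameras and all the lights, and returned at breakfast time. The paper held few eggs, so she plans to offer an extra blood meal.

Before changing the feeding, she should repeat the collection with a dim lamp trained on the dish all night. Her arena is effectively a large cage with a reflective floor, and in total darkness females in such cages often lay on the metal. It probably passes for water, while a small unlit dish is easily missed. A sparse paper therefore says little about how well they fed.

Two to three days after the next meal, she should lay filter paper over a soaked sponge in a 16 cm dish and put it beside the resting box before dusk. The lamp should run cool, spill little onto the steel, and be just bright enough to pick out the dish. It needs a socket that stays live when the filming equipment is shut down. The room lights can keep their usual cycle.

Next morning she should lift the dish, switch off the lamp and search the floor for eggs. That check matters because the advice rests on experience at one facility. Any filming that requires true darkness would need the lamp validated first.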